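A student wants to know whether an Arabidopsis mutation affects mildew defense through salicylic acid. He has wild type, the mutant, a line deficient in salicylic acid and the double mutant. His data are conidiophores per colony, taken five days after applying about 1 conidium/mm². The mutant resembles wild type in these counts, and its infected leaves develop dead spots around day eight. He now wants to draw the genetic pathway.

**Can these counts place the gene?**

They cannot yet. Mildew needs living tissue, and sparse inoculation can postpone necrosis, so early scoring may hide resistance.

**What should he measure first?**

He should give all four genotypes about 100 conidia/mm² and, on day seven, divide conidiophore counts by the leaf area examined, dead patches included. Sparsely inoculated plants remain his comparison for early growth.

**Are those settings universal?**

No, they rest on one mutant. A pilot should confirm that lesions precede harvest by roughly three days.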